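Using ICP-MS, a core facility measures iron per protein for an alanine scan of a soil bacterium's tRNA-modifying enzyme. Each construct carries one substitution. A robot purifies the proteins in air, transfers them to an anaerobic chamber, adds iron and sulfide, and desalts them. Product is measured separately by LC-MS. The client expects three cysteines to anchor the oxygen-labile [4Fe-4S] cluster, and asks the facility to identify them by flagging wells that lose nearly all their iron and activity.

**1. Why might no ligand be flagged?**

The loading step can refill a site that has only two of its three cysteines. Iron content may then approach wild type, with well over half the activity remaining. Counting iron atoms does not avoid this problem, because the sample has changed before it reaches the instrument.

**2. How should the workflow change?**

Split each eluate before loading, keeping air exposure uniform. Desalt and analyze one portion directly, and analyze the other after reconstitution and desalting. At each stage, divide the variant's iron per protein by the wild-type value. Add every double substitution of the suspected cysteines, plus the triple to estimate nonspecific iron. Measure product at equal enzyme loading while its formation is linear.

**3. Which pattern now points to a ligand?**

Look for an iron deficit that shrinks after loading, and activity that drops further with each additional substitution in folded protein. Iron alone does not identify a cluster, so follow up with sulfide analysis and EPR. Such recovery has few documented examples, and the paired portions will show whether it happens here.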